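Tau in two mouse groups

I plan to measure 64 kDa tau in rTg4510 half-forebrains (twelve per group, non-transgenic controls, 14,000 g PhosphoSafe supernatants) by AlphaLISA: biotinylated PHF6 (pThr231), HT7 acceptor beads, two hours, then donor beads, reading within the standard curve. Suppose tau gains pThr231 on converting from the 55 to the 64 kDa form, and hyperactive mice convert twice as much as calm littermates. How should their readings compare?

A tau molecule in this experiment first experiences dissection and homogenization, when ATP falls and phosphatases could strip Thr231. It then sits in extract and spends two hours with antibodies before the donor beads arrive. To erase a twofold difference, phosphate loss would have to be nearly complete or much greater in the hyperactive group. PhosphoSafe supplies phosphatase inhibitors, dilution slows the enzymes further, and bound PHF6 shields the site. With prompt, cold handling, any modest loss should affect both groups proportionally and preserve their ratio.

The molecule must also survive the spin. If it belongs to a large tangle, it may pellet, but 14,000 g leaves oligomers and many short filaments in suspension, since these generally require ultracentrifugation. The hyperactive mice would have to lose about half of their converted tau relative to the calm mice to cancel the difference. Some compression is possible with advanced pathology, but nothing given suggests that much.

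In the well, the molecule is never sorted by size, so 55 kDa tau could conceivably count too. HT7 binds both human forms, but light is produced only when PHF6 also binds and brings a donor bead close. Under the stated supposition, that epitope is gained on conversion, so unconverted tau is essentially silent. Residual phosphorylation of the 55 kDa form would have to equal the calm animals' 64 kDa signal just to reduce the ratio to 1.5, which would contradict the premise that pThr231 marks conversion.

The hyperactive mice should therefore read higher, at roughly twice the level of their calm transgenic littermates after background subtraction and interpolation on the standard curve, for equal protein input. Non-transgenic controls should sit near background because HT7 does not recognize mouse tau. The reading is a reasonable relative measure of 64 kDa tau in the supernatant.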